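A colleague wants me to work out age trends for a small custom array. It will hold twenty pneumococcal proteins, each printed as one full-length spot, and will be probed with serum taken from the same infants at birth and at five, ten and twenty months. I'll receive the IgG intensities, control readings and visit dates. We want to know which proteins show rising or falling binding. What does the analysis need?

A protein score can hide a fragment's trend when several fragment readings are reduced to one number. If the brightest stays high while others change, the maximum stays put, and the mean dilutes the movement. That's what happens with fragmented ZmpB in heavily colonised infants, and it's why I would plot fragments individually before scoring a split protein.

Here, though, each protein is one full-length spot. I'll have one reading per protein per sample, and the maximum and mean of one reading are identical. There's no choice of score to make, and there are no fragment pairs to correlate. The ordinary analysis is the right one.

First, I'll check spot quality and the controls, so that a damaged spot or failed slide doesn't pass for a change in binding.

Second, I'll normalise and log-transform the intensities by our usual procedure, treating all visits alike so that they can be compared.

Third, I'll match every sample to its child and calculate age from the dates. Then I'll plot each protein's signal against age, joining the points from each child. Birth samples contain maternal IgG, so I shouldn't assume that the curves will be straight lines.

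Fourth, I'll estimate the change between ages for each protein, accounting for repeated samples from the same infant, and give the uncertainty alongside each estimate.

Finally, I'll describe the results as binding to the whole printed protein. The array doesn't resolve individual regions, and no alternative scoring could extract them from a single spot. My colleague is asking about whole proteins anyway.

I'll use each spot's normalised log signal as it stands and report twenty age curves.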